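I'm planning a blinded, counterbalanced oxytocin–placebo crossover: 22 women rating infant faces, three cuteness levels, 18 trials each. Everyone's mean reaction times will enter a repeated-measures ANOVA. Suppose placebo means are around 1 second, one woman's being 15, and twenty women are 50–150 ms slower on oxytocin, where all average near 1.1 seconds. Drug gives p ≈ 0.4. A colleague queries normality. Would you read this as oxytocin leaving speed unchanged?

Repeated-measures ANOVA tolerates the mild skew usual in averaged reaction times, but a 15-second mean is a much larger departure. The drug test is equivalent to a paired t-test on each woman's difference between sessions. Twenty differences are about +0.1 seconds, while one is about −13.9. That single value drags the mean difference to roughly −0.54 seconds and inflates its standard deviation to about 3 seconds. The standard error is then about 0.64, giving t near −0.85 and p near 0.4. One observation thus reproduces the reported result, reversing the apparent direction and hiding the consistent slowing.

The source of that value needs tracing. The spray vehicle could hardly slow someone fifteenfold, and her oxytocin session was ordinary. A response box that missed presses, a screen that waited through an interruption, or a missing-response code averaged as a time could all do so. Across 54 trials, the excess amounts to about 13 minutes, which should be obvious in the raw log.

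The remaining pattern is very hard to attribute to chance. Twenty of 22 women slowing gives a two-sided sign-test p of about 0.0001, with the extreme participant included. Practice cannot readily explain it, because counterbalancing would send that effect in opposite directions in the two order groups.

The result should not be read as unchanged speed. The colleague's concern is justified, and the data indicate that oxytocin typically slows responses by about 100 ms, or 10%. The plan should specify a response window and trial-validity rules, applied blind to treatment, and use a sign test, signed-rank test or robust model for the drug comparison. Log transformation alone would leave this value highly influential, and within-person medians help only if a few trials are responsible. The median paired difference should be reported with its interval, alongside the ANOVA with and without that participant.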